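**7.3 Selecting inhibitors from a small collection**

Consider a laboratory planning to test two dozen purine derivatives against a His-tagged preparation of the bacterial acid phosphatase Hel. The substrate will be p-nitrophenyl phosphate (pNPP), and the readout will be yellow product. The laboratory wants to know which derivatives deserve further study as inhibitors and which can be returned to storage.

Although an acidic buffer is the natural choice, it can conceal useful compounds. With pNPP as substrate, 100 µM cyclic AMP stimulates purified Hel at pH 5.6 and inhibits it at pH 8, whether or not the protein is tagged. The mechanism has not been identified.

Test every derivative at both values. Use 15 nM enzyme, 1 mM pNPP and 100 µM ligand in 50 mM sodium acetate, pH 5.6, containing 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. For pH 8, try substituting Tris for acetate. Give each condition its own ligand-free control and enzyme-free blanks.

Because product colour varies with pH, stop timed 60 µL samples in 100 µL of 3 M NaOH before reading at 405 nm. Divide each blank-corrected linear rate by that of its control. Allow a slow alkaline reaction more time, as the less active condition may show the stronger inhibition.

Retain derivatives that reproducibly inhibit in either assay, and verify them at the pH and in the buffer of their eventual application.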